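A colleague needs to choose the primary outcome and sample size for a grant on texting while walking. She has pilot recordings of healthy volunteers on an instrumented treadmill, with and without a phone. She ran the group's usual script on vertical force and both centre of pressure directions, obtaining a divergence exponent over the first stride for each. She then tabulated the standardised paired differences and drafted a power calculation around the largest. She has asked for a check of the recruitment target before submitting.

The target should wait until the exponents are refitted, because that first stride means something different in each channel. Expect the steep part of the log divergence curve to last 0.5–0.75 stride for vertical force, 1.5–2 strides for mediolateral centre of pressure, and longer for anteroposterior, despite its repeating every step. Her force slope probably includes plateau, while the other two cover unfinished rises. Her ranking of outcomes could partly reflect this.

She should extend each curve y(t) until it flattens, calculate R = max(y) − y(0), and fit a line between the first crossings of y(0) + 0.1R and y(0) + 0.9R. Overlaying the lines will show whether they span the steep part. If a long, slow climb supplies most of the height, the rule is unsuitable.

She can then recalculate the paired effects, checking walking speed as a covariate, and redo the power calculation. This rule has not been shown to improve reliability, so she should vary the thresholds and curve length modestly and budget for the less favourable answers. The one-stride values remain useful for comparison with published work.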